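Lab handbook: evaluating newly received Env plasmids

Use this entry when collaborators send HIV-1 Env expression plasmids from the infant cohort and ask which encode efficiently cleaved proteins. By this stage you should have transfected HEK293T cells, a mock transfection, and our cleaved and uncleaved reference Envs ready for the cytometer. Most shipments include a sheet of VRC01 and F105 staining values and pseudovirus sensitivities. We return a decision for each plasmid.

Many labs decide from VRC01 divided by F105, which can discard a good Env. The 197 glycan can keep both stains near background on abundant, cleaved protein, even when the sheet shows VRC01 neutralization. The ratio is useful only when VRC01 stains strongly.

1. **Establish expression with 2G12 and PGT121.** This matters most, because they bind outside the shielded site and largely ignore cleavage. Run both, as either epitope can be absent.
2. **Titrate PGT151, PGT145, F105, b6 and 39F.** The first two favor cleaved trimers, and the other three are non-neutralizing. Do not swap PG9 for PGT145, since it may bind precursor just as well. VRC01 only describes access.
3. **Subtract mock values, then divide each stain by the expression marker.** This separates binding from abundance. Draw cutoffs from our references using the same marker, because no universal thresholds exist.
4. **Keep Envs with strong PGT151 and weak non-neutralizing binding, even if VRC01 is blank.** Reject strong non-neutralizing binders, which are open or uncleaved. Log expressed Envs binding neither as unresolved. Do not require PGT145, whose epitope some cleaved Envs lack.
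5. **Run kept and unresolved Envs beside their cleavage-defective mutants.** Steady expression with rising non-neutralizing binding reveals previously hidden epitopes. Changes can be modest, around twofold.
6. **Immunoprecipitate plasma membrane Env and blot it beside the uncleaved reference.** Choose a cleavage-independent antibody that binds the isolate, so both forms are recovered. Look for gp120 with little gp160. Soluble CD4-induced shedding is supportive but cannot give the cleaved fraction.
7. **Try N197D in cleaved, VRC01-dim Envs carrying that glycan.** Removing it can restore staining. Verify continued quaternary antibody binding and low 17b to show that the trimer remains closed.

The supporting evidence is limited to closely related clade B Envs, so always include the blot in your report. Make no claims about immunization, and test soluble derivatives separately.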